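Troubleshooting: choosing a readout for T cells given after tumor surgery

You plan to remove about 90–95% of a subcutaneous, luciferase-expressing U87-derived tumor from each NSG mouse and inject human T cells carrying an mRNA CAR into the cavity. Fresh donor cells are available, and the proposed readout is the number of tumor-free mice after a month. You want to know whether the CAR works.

Make early tumor burden, compared with same-donor mock cells, your main readout. In this model, unexpanded T cells with no CAR clear most or all tumors within about a month, leaving a CAR almost nothing to improve on.

Activate and expand both preparations for about five days, and deliver the mRNA the day before injection. This helps only partly, since expanded controls still clear roughly half of tumors. Start with injections at surgery (day 0) and on day 5. Compare log bioluminescence repeatedly during days 2–8, then keep imaging for relapses and delayed responses.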